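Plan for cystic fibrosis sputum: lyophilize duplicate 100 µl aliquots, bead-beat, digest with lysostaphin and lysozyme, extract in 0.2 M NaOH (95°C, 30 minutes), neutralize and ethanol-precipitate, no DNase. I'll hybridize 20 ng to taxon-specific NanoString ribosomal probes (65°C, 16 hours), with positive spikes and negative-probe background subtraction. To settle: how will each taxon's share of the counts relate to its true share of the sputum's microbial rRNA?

I want to compare counts with the sputum's rRNA, so I first need to ask whether that rRNA reaches the probes. In 0.2 M NaOH at 95°C, the 2′-hydroxyl attacks the RNA backbone rapidly. After 30 minutes, I expect essentially nothing long enough to span the roughly 100 bases that a probe pair needs.

Could that loss cancel when I take shares? Only if the remaining signal were still RNA. But DNA largely survives, the alkali makes it single-stranded, and I have no DNase step. The probes can therefore bind ribosomal genes and give believable, taxon-specific counts. My spikes bypass extraction and my negative probes match nothing, so neither would reveal the substitution.

Gene copies would stand in for rRNA only if all taxa had similar ribosome numbers per gene. Those can differ tenfold or more with species and growth state, and dead cells contribute DNA too.

So I expect the shares to track recovered ribosomal DNA, with no dependable relation to true rRNA shares. Dormant or dead populations will be overrepresented, active ones underrepresented, and rare taxa may vanish because the 20 ng is mostly human DNA. To measure rRNA, I would bead-beat in guanidinium, purify the RNA, treat it with DNase and confirm that RNase abolishes the signal.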